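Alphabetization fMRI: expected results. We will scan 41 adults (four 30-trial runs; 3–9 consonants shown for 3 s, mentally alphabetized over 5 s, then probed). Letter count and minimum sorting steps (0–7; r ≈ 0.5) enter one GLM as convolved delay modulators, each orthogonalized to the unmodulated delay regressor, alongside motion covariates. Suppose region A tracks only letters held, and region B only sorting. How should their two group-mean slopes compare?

Your slopes measure how much delay-related BOLD changes with one variable while the other is held constant, so the first question is whether their correlation blurs that separation. At r ≈ 0.5, variance inflation is about 1.33, making standard errors roughly 15% larger. That adds noise without bias, and it would take a correlation nearer 0.9 to cause serious trouble with 120 trials and 41 people. Orthogonalizing each modulator to the unmodulated regressor essentially centres it. Just check that your software doesn't also orthogonalize the second against the first, which would give the first their shared variance.

BOLD is also slow, so visual responses to longer arrays could spill into the delay and mimic a letter-count effect without any maintenance. That matters when interpreting an unknown region, but it won't create a crossed pattern in regions that behave as you suppose.

You should see a double dissociation. Region A should have a positive letter-count slope and a sorting slope near zero, while region B should have a positive sorting slope and a letter-count slope near zero. The two positive slopes needn't be equal, since they have different units and depend on regional responsiveness.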